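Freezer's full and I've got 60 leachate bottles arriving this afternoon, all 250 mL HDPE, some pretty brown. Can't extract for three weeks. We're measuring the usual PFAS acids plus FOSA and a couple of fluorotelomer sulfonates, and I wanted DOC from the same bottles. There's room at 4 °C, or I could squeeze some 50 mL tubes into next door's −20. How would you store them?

I'd keep the bottles at 4 °C for PFAS and take the DOC portions off today. The acids and fluorotelomer sulfonates should keep for three weeks. FOSA is less certain, since precursors can transform in biologically active leachate. EPA Method 1633 allows 28 days refrigerated, but flags conversion of some sulfonamide precursors after seven.

Mix each bottle gently, pour off about 30 mL, and filter that through a prerinsed 0.45 µm PES filter. Acidify to pH 2 with HCl and refrigerate in clean glass vials, with a couple of filter blanks. Freezing can flocculate DOC in brown samples. Acid can too, so try a dark one first and, if it precipitates, run those unacidified within a couple of days.

Leave the remainder unfiltered, unacidified and dark. Weigh it for volume, extract it all and include a methanol rinse of the bottle, since FOSA and longer chains stick to the walls.

If FOSA is a key result, also freeze 40 mL from five or six bottles, including the brownest, in polypropylene tubes next door. Extract those whole, with a tube rinse, to check for changes in the fridge.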